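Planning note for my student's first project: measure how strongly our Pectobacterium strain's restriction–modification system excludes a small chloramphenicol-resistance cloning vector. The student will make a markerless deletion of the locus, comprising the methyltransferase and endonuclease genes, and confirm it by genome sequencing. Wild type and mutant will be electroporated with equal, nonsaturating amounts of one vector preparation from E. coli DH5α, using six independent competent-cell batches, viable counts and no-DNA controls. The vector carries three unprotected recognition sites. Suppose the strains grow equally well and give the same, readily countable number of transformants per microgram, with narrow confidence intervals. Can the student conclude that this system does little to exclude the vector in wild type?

Six independent batches and narrow intervals make noise a poor explanation for the equality. Nonsaturating DNA and countable colonies exclude a ceiling or floor, viable counts and no-DNA controls cover survival and background resistance, and sequencing covers unintended mutations. I can accept that deleting the locus has little net effect on transformation by this preparation.

To conclude that the system does little in wild type, though, I need the mutant to be equivalent to wild type without restriction. It has also lost the methyltransferase, and with it methylation across the chromosome. That can change gene expression, including expression of other defenses, without changing either sequence or growth. DH5α DNA carries Dam and Dcm methylation, so a methylation-dependent nuclease derepressed in the mutant could attack this very preparation. One barrier would then have replaced another.

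I have no evidence that this happens here, and the two barriers would have to be similar in strength, which counts against it. A weak or silent system is a simpler explanation. But an active endonuclease facing three unprotected sites would normally reduce transformation considerably, so the result is already surprising. Nothing in the design shows that either strain is transforming at its unrestricted rate, and readily countable colonies could be a small surviving fraction in both.

The transformants offer a cheap way to distinguish these readings. Vector recovered from wild type should carry the system's protective methylation, whereas vector recovered from the mutant will lack it. Putting equal amounts of each into wild type tests restriction without changing the recipient.

The risk of a masked barrier is enough that I would hold the conclusion until the student makes that comparison. Similar yields would support little exclusion, while a clear advantage for the protected vector would show that the system restricts it and the deletion concealed the effect.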